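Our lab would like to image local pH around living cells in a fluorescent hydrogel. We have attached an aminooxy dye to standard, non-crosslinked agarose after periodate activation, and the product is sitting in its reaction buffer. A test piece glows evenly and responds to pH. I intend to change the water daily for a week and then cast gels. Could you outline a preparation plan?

The glow from freshly labeled agarose comes from two sources: dye attached to the polymer and dye that never reacted. Only chain ends are activated, so the attached amount is small and a modest residue can rival it. Free dye leaves slowly, however water-soluble it is. After a week of washing, it could still provide half your signal or more, distorting pH maps and reaching your cells.

Replace that week with a solvent purification. Use solvent-resistant filters, exclude light and scale the following amounts per 150 mg of dry polymer.

Filter away the buffer and save a little gel to wash in water as a positive control. Pass 100 mL water, 150 mL acetone and 5 mL DMSO over the remainder. Give it about 90 minutes in 20 mL DMSO, making sure it dissolves entirely. Add acetone until dense solid stops forming. Collect this on a filter, rinse with 100 mL acetone and steep it overnight in 200 mL acetone. Do not skip either dissolving or steeping, because it is unclear how much each contributes.

In the morning, filter and rinse with 50 mL water, then 100 mL acetone. After two days of air-drying, seal it and keep it at 4 °C.

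Judge success inside the gel by fluorescence recovery after photobleaching, since washes can look clean while dye remains. This also matters because the evidence covers few dyes. Prepare a 1.5% gel using boiling water, let it set and cover it with water. Take confocal baseline images about 100 µm above the glass, bleach a 10 µm spot and image for about 500 seconds. Repeat at several positions and in the control, continuing one run for 1–2 hours.

Plot R(t) = [I(t) − I₀]/[Ipre − I₀], with Ipre measured before bleaching and I₀ immediately afterward. The plateau estimates the mobile share. Recovery, or a spot that is hard to bleach, calls for another round of dissolving, precipitating and steeping. Introduce cells only when the plateau is indistinguishable from zero.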